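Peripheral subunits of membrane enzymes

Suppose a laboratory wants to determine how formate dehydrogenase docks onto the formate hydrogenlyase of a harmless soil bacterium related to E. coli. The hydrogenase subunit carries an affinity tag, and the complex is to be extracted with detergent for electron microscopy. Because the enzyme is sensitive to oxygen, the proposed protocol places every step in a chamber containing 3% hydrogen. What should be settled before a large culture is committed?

The atmosphere should be chosen by a small parallel purification. Tagged, detergent-extracted E. coli formate hydrogenlyase emerges from a hydrogen-containing anaerobic chamber highly active in hydrogen uptake, yet stripped of nearly all its formate dehydrogenase, FdhF. Air purification preserves FdhF on a fraction of the particles. The price is about 20-fold less activity, an impaired [NiFe] site and greater loss of the membrane arm. A related complex may behave similarly.

Divide one batch of cells between air and the chamber, matching the lysis method, elapsed time and temperature. Take both halves through affinity purification and gel filtration. For each, measure hydrogen uptake and the ratio of co-eluting formate dehydrogenase to tagged subunit, confirming the dehydrogenase band by mass spectrometry. Both measurements are needed, because a hydrogenase can be very active with its partner missing.

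For a docking study, the subunit ratio governs the choice. Scale up in whichever atmosphere retains more dehydrogenase, and if that is air, report the contacts as belonging to the air-exposed enzyme.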